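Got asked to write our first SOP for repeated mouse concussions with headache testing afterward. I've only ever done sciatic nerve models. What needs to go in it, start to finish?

Write it in working order, starting with approvals, training, animals, randomization and blinding. Then cover three days of habituation and facial and hindpaw baselines.

For injury, copy one published headache model, specifying device calibration, impact site, head support, number and spacing. For rotational impacts (CHIMERA), center over bregma using external landmarks and ink the piston to verify contact, since hits a few millimeters forward may delay righting without causing facial sensitivity. Three impacts a day apart under brief isoflurane is a reasonable start, with anesthesia-matched shams. Record apnea and righting time, and define warming, monitoring, exclusions and humane endpoints, including fractures, seizures and weight loss. Agree on analgesia with your vet, since it can mask your readout.

Test periorbital von Frey at days 1, 3, 7 and 14, then challenge with bright light after recovery. Unlike sciatic models, there's no uninjured control side, and facial responses need explicit definitions. Finish with euthanasia, tissue collection and analysis, and pilot everything first.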